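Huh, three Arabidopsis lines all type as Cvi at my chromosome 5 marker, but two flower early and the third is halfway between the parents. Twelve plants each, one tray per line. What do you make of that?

My best bet is that the third line differs at another flowering locus. Cvi and Ler, for example, differ at CRY2 on chromosome 1 and at several chromosome 5 loci, so one marker won't fix the phenotype. A crossover between your marker and the causal gene could also do it.

But with one tray per line, you can't yet separate genotype from tray effects. Regrow all three with both parents, randomised across trays, using seed stratified together for three or four days, and score rosette leaf number as well as days to bolting.

Meanwhile, look at those twelve plants individually. A wide spread suggests something is still segregating, while a tight cluster suggests a fixed difference or the tray. If the difference repeats, type flanking markers, then the other known flowering loci.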